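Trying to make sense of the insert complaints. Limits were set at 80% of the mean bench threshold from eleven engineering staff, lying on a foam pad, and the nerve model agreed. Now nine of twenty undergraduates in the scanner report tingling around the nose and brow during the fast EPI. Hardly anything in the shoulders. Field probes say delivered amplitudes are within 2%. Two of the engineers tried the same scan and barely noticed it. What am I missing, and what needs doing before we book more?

My best bet is that head position and age inflated your left-right threshold. In an asymmetric insert, that axis tends to stimulate the nose and brow, and its threshold can rise steeply as the head moves footward. Your engineers may have lain further out on the pad, and smaller students may slide deeper before their shoulders stop them. The probes can't reveal that, and the model may share the bench pose.

Thresholds also rise with age, especially on that axis, so two presumably older engineers barely noticing proves little. And 80% of the mean isn't a no-sensation limit: with a 20% spread, about one person in six would feel it. Check whether the EPI reads out left-right, and that the bench waveform matched its axis, ramps and train length.

Pause fast EPI bookings, tell your MR safety lead and ethics committee, and ask the nine about pain or lingering symptoms. Measure brow-to-isocentre distances on the localisers, compare groups and setups, then rerun the model at those positions.

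How much each factor contributes is uncertain, so with approval, measure thresholds in the scanner on 20 to 30 naive volunteers, including student ages. Test left-right first, using the actual EPI and RF coil, at the deepest position and 2 and 4 cm footward. A shift with depth supports a fixed head stop, though image quality suffers beyond about 2 cm out. Reset limits from a low percentile for young adults at the deepest position allowed, and resume with reduced readout amplitude and slew.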